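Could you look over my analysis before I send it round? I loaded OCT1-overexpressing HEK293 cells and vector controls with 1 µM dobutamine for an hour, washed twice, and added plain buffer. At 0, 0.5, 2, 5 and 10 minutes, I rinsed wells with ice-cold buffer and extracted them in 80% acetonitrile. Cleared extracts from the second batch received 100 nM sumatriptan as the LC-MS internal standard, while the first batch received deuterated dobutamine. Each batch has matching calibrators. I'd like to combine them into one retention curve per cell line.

A hasty review would see sumatriptan beside dobutamine and correct the second batch for a transport interaction, creating an error in sound data.

That concern belongs to living, preloaded cells exposed to a second OCT1 substrate. Efflux can then slow enough to leave about twice the probe after two minutes, even well below the partner's Km, and an absence of uptake inhibition cannot exclude it. How widely this holds is uncertain, so such pairs need their own washout comparison.

Your sumatriptan went into cleared extracts, after transport had ended. Go ahead with the standard plan.

1. Convert analyte-to-standard peak ratios into dobutamine amounts using each batch's calibrators, with your routine accuracy and matrix checks.

2. Normalise to protein or cell number, then divide by the time-zero value for that batch and line.

3. Overlay the batches to check agreement, and average them while showing the individual batch values.

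4. Plot the OCT1 and vector curves together. Quote a half-life of 0.693/k only where a single exponential fits.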